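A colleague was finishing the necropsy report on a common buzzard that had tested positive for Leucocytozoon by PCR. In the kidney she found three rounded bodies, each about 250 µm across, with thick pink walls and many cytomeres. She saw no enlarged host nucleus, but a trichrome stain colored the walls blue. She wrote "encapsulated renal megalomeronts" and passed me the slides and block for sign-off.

I asked her to hold the diagnosis until we knew whether those walls belonged to blood vessels. Ordinary meronts, usually under 50 µm each, can crowd into a vessel and look like one huge encapsulated parasite. Trichrome cannot settle this, because both capsules and vessels contain collagen.

My review requested adjacent 2 µm sections for H&E and alpha-smooth muscle actin immunohistochemistry, with normal renal vessels as controls. She should look for labeled muscle or pericytes around each body, then for a cellular lining, erythrocytes within an unbroken wall, and branches leading toward capillaries. Several features must agree, since capsular myofibroblasts can express actin and ruptured megalomeronts can admit blood.

If staining and anatomy both indicate a vessel, the report should say "intravascular meront cluster" and mention any obstruction. If deeper levels reveal a single host cell with a greatly enlarged nucleus, her diagnosis stands. Otherwise, the stage remains undetermined. These criteria rest on very little owl material, so I suggested following each body through several levels before trusting them in a buzzard.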